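No band, so no curli: that is how I would have misread a blot of gut tissue. These bacterial fibres must be broken into subunits with formic acid to enter a gel. One treatment usually does for cultures, but tissue calls for three, possibly because debris shelters the fibres.

I might equally have dismissed a greasy transporter inhibitor that looks feeble in short, saturated artificial lipids. It works at a far lower dose in a native-like mixture, perhaps because it enters that membrane more easily. In both cases, a responsive target seems to be let down by delivery.

Now for next week's job.

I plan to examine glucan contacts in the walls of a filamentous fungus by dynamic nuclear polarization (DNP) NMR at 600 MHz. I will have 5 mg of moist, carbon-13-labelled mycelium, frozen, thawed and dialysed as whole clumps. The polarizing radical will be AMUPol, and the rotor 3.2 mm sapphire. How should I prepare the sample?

Here too, something added from outside must work within compact material. If it stops at the surface, the interior stays silent however much is there. AMUPol is my acid or inhibitor, the wall polymers are my target, and their own dense, partly hydrophobic packing is probably the obstacle. I could get no enhancement and mistake weak contacts for absent ones.

The remedies don't carry over, since I can't swap or dissolve the wall I want to study. What is known for mycelium, from just one species, is that mixing can achieve nothing however long it lasts, whereas grinding in the radical solution gives about thirtyfold enhancement.

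So I will add 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10), grind for 10–15 minutes, and pack about 3 mg. At 100 K, I will measure the microwave on/off ratio on the wall's sugar peaks at 99–105 ppm, hoping for about 30 with a buildup time of 3–5 seconds. If only the glycerol is well enhanced, I will regrind.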